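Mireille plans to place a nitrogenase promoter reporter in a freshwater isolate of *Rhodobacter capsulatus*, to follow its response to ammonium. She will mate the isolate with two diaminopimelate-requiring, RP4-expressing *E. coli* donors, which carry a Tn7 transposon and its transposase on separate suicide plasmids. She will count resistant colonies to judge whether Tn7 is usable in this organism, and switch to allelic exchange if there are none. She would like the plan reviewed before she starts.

The weak step is abandoning Tn7 after an empty plate. In one wild-type background of the related *R. sphaeroides*, this mating can give nothing, yet adding a conjugal helper strain recovers integrants. That happens even though both donors already have transfer machinery, and it remains unexplained.

Whether her isolate behaves similarly is untested, so if yields are poor she should split one recipient culture and mate it with and without a diaminopimelate-requiring helper carrying pEVS104, in triplicate. A no-transposase control will reveal background resistance. She should select without diaminopimelate, confirm insertions by junction PCR and calculate integrants per viable recipient. The comparison tells her whether the helper helps, though not how.

If both matings fail, she should check the donors and selection, then express tnsABCD in the recipient beforehand from a curable plasmid that replicates there, and mate in the transposon. In *R. sphaeroides*, that substantially outperforms the three-strain mating.

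She should keep her original mating if it supplies enough integrants, and otherwise adopt the helper if it gives clearly more.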